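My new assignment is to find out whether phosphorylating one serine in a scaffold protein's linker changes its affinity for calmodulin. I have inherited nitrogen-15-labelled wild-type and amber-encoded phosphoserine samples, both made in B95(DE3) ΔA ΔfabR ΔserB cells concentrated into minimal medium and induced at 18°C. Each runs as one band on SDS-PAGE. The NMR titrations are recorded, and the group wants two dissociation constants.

Similar constants could simply mean that both samples are mostly unphosphorylated. With release factor 1 absent, dense, cold expression can put ordinary residues into as many as nine chains in ten at the amber site, invisibly to SDS-PAGE. Before fitting, I will run both samples on Phos-tag and calculate shifted intensity over shifted plus unshifted. If the phosphoserine sample scores poorly, I will remake it by inoculating complete labelled medium at 1:100, inducing at OD600 0.6–0.8 and holding 37°C. Sites may respond differently, so I will verify that batch before titrating again.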